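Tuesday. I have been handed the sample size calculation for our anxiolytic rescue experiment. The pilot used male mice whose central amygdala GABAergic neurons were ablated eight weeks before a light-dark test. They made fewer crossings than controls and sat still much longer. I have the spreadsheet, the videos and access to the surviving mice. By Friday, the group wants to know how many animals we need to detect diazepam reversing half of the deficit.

My first instinct is to halve the pilot difference and feed it into a power calculator. But that assumes the deficit is anxiety. These neurons restrain the posterior basolateral amygdala, and eight weeks without them is long enough for epilepsy to develop. Moving a mouse into a strange box may provoke a seizure, followed by postictal stillness. Diazepam also suppresses seizures, so we could get a convincing rescue and misread it completely.

What I need most is EEG during the test itself.

1. I will have the videos coded and score them, transfers included, on the modified Racine scale: facial movements (1), nodding (2), unilateral forelimb clonus (3), bilateral clonus with rearing (4), falling (5) and death (6). I will also look up any unexplained losses.
2. Clean videos will not settle it. Both groups need frontal and parietal screws with a cerebellar reference. We will record at 1 kHz with synchronized video over several home-cage days, the transfer and a test in an unfamiliar box.
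3. With thresholds set from baseline and controls, I will check each still period for spikes or large discharges followed by flattening.
4. I will report how many mice seize and calculate crossings per minute twice, once for the whole session and once omitting each seizure through to EEG recovery.

I cannot guess the correction. Its size has not been measured, and the novelty trigger rests on informal observation. Whatever deficit survives might still come from chronic epilepsy, and a few quiet days cannot exclude rare or deep seizures.

If we find seizures, I will propose a fresh pilot with earlier testing or acute reversible inhibition, still under EEG, and base the sample size on that. Friday's note will say that ablation reduced exploration, that seizures are a possible cause, and that any animal number is provisional.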